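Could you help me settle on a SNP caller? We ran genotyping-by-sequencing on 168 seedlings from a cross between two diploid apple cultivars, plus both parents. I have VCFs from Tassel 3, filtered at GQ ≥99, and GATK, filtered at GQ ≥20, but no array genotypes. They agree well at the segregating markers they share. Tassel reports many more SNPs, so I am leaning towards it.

Check those extra SNPs first. Even at GQ ≥99, overcalled heterozygotes can turn monomorphic sites into SNPs, which your shared markers exclude.

Sort each complete VCF by heterozygote fraction (Ho) and minor allele frequency (MAF), then count errors separately:

- Below Ho 0.2, count every minor-allele carrier.
- At Ho 0.2–0.8 with MAF ≤0.37, count minor-allele homozygotes and parents contradicting AA×Aa.
- At Ho 0.2–0.8 with higher MAF, count homozygous parents.
- Above Ho 0.8, count homozygous seedlings and heterozygous parents.

Vary GQ and compare callers at equal numbers of calls in the middle classes, watching the first class most closely.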